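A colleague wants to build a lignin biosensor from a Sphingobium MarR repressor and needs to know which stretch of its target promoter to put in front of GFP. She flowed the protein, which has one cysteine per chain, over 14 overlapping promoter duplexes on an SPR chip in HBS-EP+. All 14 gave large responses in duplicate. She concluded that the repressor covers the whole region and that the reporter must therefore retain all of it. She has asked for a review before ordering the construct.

Hold the order until the screen has been repeated with 1 mM DTT. HBS-EP+ has no reductant, and one cysteine per chain gives each dimer two possible disulfide links to other dimers. SPR measures mass, so linked dimers can give large signals on every duplex and conceal a short operator. Duplicates would agree because both contain the same oxidized protein.

1. Pre-reduce the stock, and purify future batches with 1 mM TCEP. Do not count on TCEP carryover after dilution.
2. Add fresh 1 mM DTT to 10 mM HEPES at pH 7.4, 150 mm NaCl, 3 mM EDTA and 0.05% Tween 20. Use this for both running and dilution.
3. Repeat the original injections with nothing else changed. If only a few duplexes still respond, oxidation was probably hiding the site.
4. Screen at 10, 100 and 1,000 nM alongside an unrelated duplex, since the reduced protein may bind weakly.
5. Express late, reference-subtracted signals as %Rmax = 100 × response/Rmax, where Rmax = captured DNA response × (dimer mass/probe mass) × 0.78. Values far above 100% suggest multimers or several sites.
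6. Truncate and align the positive duplexes. Design the reporter around the site or sites they define.

This masking is known from just one protein, and multimers on the chip were inferred. She can check her own preparation by running reduced, untreated and peroxide-treated samples on nonreducing SDS-PAGE and looking for larger species that reduction removes. If reduction changes nothing, she should investigate electrostatic binding, aggregation and sticking to the surface.

She should also keep the original data for comparison, because some MarR proteins instead release DNA when oxidized. For now, those data neither show that the repressor covers the promoter nor tell her which DNA the sensor needs.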